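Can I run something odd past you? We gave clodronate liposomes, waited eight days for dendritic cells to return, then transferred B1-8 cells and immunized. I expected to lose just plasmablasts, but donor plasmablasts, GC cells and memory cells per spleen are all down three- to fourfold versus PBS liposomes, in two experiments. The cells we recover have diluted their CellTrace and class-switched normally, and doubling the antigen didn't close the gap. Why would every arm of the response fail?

My best bet is that the whole splenic B cell pool has shrunk, so counts per spleen make every arm look impaired. A similar drop in every arm, with normal division and switching and no rescue by antigen, suggests a smaller starting population that responds normally. CellTrace only reports on the survivors.

At day eight, dendritic cells may be back, but marginal zone and metallophilic macrophages take weeks to return, and total B cells can still be profoundly reduced. This B cell loss varies between labs, so check the totals in your existing files. If they are down, express each donor subset as a percentage of B cells in the same spleen, keeping CD19-low, CD138-positive plasmablasts in the gate, and report the overall loss separately. A selectively affected subset should fall both by this measure and as a share of donor cells.

The next possibility is that the cells arrive but fewer are recruited, because the missing macrophages help capture antigen, especially particulate antigen. Doubling the dose might not compensate, although I'd expect more undivided donor cells. Third, they may die after activation, before the fates diverge.

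To separate these, transfer into both groups and count donor and host B cells in unimmunized mice at your usual immunization time, using counting beads and four or five mice each. Include blood and lymph nodes to distinguish redistribution from loss, then examine immunized mice on day three or four. A threefold donor deficit at baseline would explain your result. Because you transfer after depletion, donors could seed normally despite host loss, in which case keep absolute counts, as normalizing would inflate the treated response. Equal seeding with more undivided cells points to antigen access, while equal recruitment followed by falling numbers points to survival. Freeze a piece of spleen for B220, CD169 and MARCO staining, and confirm dendritic cell recovery by flow.

If seeding is low, express output per engrafted cell and adjust the transfer to match starting numbers. For antigen access or survival, try waiting four to six weeks, checking which macrophages have returned. CD169-DTR mice offer an independent depletion if the problem persists. I wouldn't conclude that each fate needs macrophages until you have that baseline count.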